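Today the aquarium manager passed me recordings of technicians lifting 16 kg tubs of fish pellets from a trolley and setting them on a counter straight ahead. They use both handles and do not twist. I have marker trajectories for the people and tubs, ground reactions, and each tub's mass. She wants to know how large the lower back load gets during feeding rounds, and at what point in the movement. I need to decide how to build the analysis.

If I derive hand forces from tub mass, I ignore the support that the trolley and counter give during transfer. That can raise spinal peaks by up to roughly 25% and pull them towards pickup or placement. I'll split handling into quarters and mark first- and last-quarter peaks as provisional. Since findings differ across labs, I'll test ours: the largest vertical pelvis residual should be under 5% of peak net external force. A whole-phase average could pass misleadingly. For firm size and timing, I'll repeat lifts with load cells in the handles.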